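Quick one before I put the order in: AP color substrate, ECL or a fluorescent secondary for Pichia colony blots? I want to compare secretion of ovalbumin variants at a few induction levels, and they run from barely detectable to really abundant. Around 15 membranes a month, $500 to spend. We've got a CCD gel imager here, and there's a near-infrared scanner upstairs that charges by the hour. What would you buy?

I'd buy a near-infrared secondary for the 800 nm channel and use the scanner upstairs. Its wide linear range suits weak and abundant variants together, and the signal is stable, so you can store membranes dry in the dark and scan a month's worth in an hour or two. One vial, typically $150 to $300, should last many months at about 1:15,000. Check the hourly rate, then put the rest toward scanning and nitrocellulose.

If scanner fees are steep, choose an extended-duration ECL substrate and HRP secondary, provided your CCD imager supports chemiluminescence. Take several exposures and watch for hollow spots where strong producers exhaust the substrate. AP color is good for cheap yes-or-no screening, but plateaus too readily for your comparison. With AOX1 on buffered complex agar, your most abundant variants could look equally dark at every methanol level, including zero.

The membrane itself can saturate with any detection method. Spot equal volumes at matched OD plus a tenfold dilution, and try a 4 to 6 hour capture alongside overnight. Put an empty-vector strain (a safer blank than omitting methanol) and a twofold ovalbumin dilution series on each membrane to establish background and the usable range. Wash the cells off thoroughly and label in pencil, as residue and some inks fluoresce.

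A polyclonal primary is safest, since variants may lose a monoclonal's epitope. Confirm close rankings with diluted liquid culture supernatants.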